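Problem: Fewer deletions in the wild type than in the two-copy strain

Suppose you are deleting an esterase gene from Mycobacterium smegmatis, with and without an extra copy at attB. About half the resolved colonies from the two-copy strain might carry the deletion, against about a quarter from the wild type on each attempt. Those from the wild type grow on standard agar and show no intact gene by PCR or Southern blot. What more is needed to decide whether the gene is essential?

Nothing more is needed. The esterase is dispensable on that agar.

The difficult case arises when every deletion comes from the strain with the extra copy. Then no cell has been seen living without the gene, and the counts cannot separate a lethal deletion from one that was simply not isolated. The pdtaS deletion, for instance, can be missed by direct exchange although it is viable. In that situation you would try swapping the integrated copy for an empty vector, with a gene-carrying vector as the control.

Here, the wild type readily yields deletions, and both PCR and the blot show that they lack an intact copy. These are already the cells that a swap would be meant to produce. Their smaller share of the colonies does not alter that, whatever lies behind it.

Record the counts from both backgrounds and skip the swap. Freeze a few independent deletions from the wild-type background, measure their growth against the parent, and complement any phenotype.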